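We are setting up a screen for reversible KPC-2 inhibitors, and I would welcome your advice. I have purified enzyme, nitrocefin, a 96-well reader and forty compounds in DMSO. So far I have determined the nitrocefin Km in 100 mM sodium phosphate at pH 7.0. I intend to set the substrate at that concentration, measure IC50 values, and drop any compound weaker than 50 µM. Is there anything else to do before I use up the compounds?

Change the buffer first, or you may discard good compounds. Phosphate is itself a competitive inhibitor of KPC-2, probably binding where the substrate's carboxylate sits, and its Ki is about 7 mM. It scales Km by 1 + [phosphate]/Ki, which predicts roughly fifteenfold at your concentration, although the actual shift depends on conditions. Active-site inhibitors face the same competition, so expect their IC50 values to be at least severalfold too high. Setting substrate at the apparent Km does not compensate, and your curves will look perfectly ordinary.

Here is the order I would follow.

1. Make 500 mL of assay buffer from 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA. Bring it to pH 7.0 with NaOH at your reading temperature. Resist raising the HEPES above this 10 mM, since at 100 mM it can increase Km appreciably too.
2. Add up the phosphate arriving with the enzyme and nitrocefin stocks, and keep it under 0.5 mM per well.
3. Set up a buffer check with 10, 20, 40, 70 and 100 mM HEPES at the same pH. Include a matching phosphate series if you want to quantify the bias in your first measurement.
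4. Work out each solution's ionic strength as I = ½Σcz², summing concentration times squared charge over all ions, including sodium. Top them up to a common value with NaCl, or a salt effect could pass for inhibition.
5. Run replicate nitrocefin saturation curves in every solution.
6. Fit each series as a whole to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration. Use an extra-sum-of-squares F-test to see whether mixed inhibition fits better.
7. Look at the curves individually as well. Competition shows up as a growing Km with a flat kcat. Settle on a buffer concentration far beneath Ki.

Then remeasure Km in the final buffer, reset your substrate concentration, and start the screen. State the buffer and salt alongside every IC50.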